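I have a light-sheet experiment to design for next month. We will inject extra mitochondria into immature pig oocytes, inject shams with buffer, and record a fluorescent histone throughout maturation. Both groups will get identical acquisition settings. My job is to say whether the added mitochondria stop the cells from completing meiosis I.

Matching the settings only cancels imaging stress if both groups are equally vulnerable to it. I know that most mouse germinal-vesicle oocytes given a metaphase II spindle-chromosome complex miss anaphase during confocal filming, with no such block off the microscope. Whether that carries over to pig cells or light sheets is unproven, so I should start by checking.

I'll hold back histone-labeled oocytes from each group in the incubator and count their polar bodies when I score the recorded ones. I'll blame the mitochondrial injection only for a shortfall against shams that survives in those unrecorded cells.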